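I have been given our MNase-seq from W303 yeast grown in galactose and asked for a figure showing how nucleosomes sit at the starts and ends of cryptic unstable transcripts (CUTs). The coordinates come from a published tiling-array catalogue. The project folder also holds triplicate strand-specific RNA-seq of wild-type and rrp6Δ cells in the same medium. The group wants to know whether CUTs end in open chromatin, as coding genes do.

What makes something a CUT is that it accumulates without Rrp6, and I have not yet seen these entries do that. A fifth or so might not. If those are really stable transcripts, their 3′ nucleosome depletion could put a dip in my average that true CUTs lack. So the RNA comes first.

I will scale coverage per ten million mapped reads, average the triplicates, and calculate (rrp6Δ + 1)/(wild type + 1) at every base on the entry's strand. A sustained rise of about twofold or more confirms an entry. Good coverage with no rise counts against it, while sparse coverage leaves it undecided.

Then I will draw separate curves for all, confirmed and unconfirmed entries, in unscaled 500 bp windows around each end, beside coding genes and stable noncoding RNAs. The confirmed curve answers the group's question, provided it holds at nearby cutoffs. A dip concentrated in the unconfirmed entries cannot be credited to CUTs.

I should also check independently mapped ends. Ragged termination blurs dips, so a flat curve means only "no well-defined 3′ depleted region".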